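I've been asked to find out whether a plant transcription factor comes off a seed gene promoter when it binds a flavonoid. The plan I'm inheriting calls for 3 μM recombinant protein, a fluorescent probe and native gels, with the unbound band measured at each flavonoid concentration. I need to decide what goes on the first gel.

That band could also grow because less DNA precipitates. Archaeal Csa3 precipitates with DNA, and its ligand boosts free probe with the complex intact. My protein may differ, but checking is cheap.

I'll add unrelated DNA, with and without flavonoid, and measure complex, wells, smear and missing probe against an equal DNA-only load. If binding is specific, wells are clear, signal is conserved and lost complex explains the gain, I'll call it release. Otherwise I'll look for precipitate and, wherever it forms, decide from Kd with and without flavonoid in cleared solution.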